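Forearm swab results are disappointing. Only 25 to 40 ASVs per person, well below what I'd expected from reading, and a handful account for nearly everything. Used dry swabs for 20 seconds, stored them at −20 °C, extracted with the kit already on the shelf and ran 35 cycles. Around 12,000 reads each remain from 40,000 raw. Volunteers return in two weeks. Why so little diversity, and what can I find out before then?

My best bet is that too little bacterial DNA reached the PCR. Forearms carry few bacteria, and 35 cycles on scant template lets a handful of molecules dominate. Some dominance is normal on skin, but 25 to 40 ASVs is low. Your depth and storage are unlikely to explain it.

I'd consider these causes, in order:

- Dry swabs collect little. Use flocked swabs moistened with sterile saline containing 0.1% Tween 20, and rub a 5 by 5 cm area firmly for 60 seconds.
- The kit may lyse Gram-positives poorly or lose small amounts of DNA. Use a low-input kit with bead beating, and elute in 30 to 50 µL. Beads alone can under-recover staphylococci and streptococci even when yield looks fine, so try weakening their walls first with lysozyme plus mutanolysin (37 °C), then proteinase K (55 °C), for 30 minutes each. The benefit varies between labs and may not hold for skin, so sequence a whole-cell mock with and without enzymes and keep whichever better matches its known composition.
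- Processing may be discarding real diversity, since losing 70% of reads is a lot. Losses at filtering suggest poor read tails, at merging too little overlap after truncation, and at chimera removal untrimmed primers or overcycling. Human sequences may also account for some.

Start today with the read counts at each step, and rerun with forward reads only. If richness jumps, fix the processing. Try pseudo-pooling if you use DADA2, and check whether the papers you read counted OTUs, which often inflate richness.

Then look at the dominant taxa. Cutibacterium, Staphylococcus and Corynebacterium are expected, whereas Ralstonia or Bradyrhizobium suggest reagent contamination. Standard V4 primers largely miss Cutibacterium, so V1 to V3 suits skin better. A 16S qPCR on leftover extracts will confirm low biomass if they sit within about three cycles of an extraction blank.

This week, swab three or four colleagues, comparing dry with moist swabs and your kit with a low-input one. Include blank swabs and a diluted mock community, and choose the swab and kit by qPCR so you needn't wait for sequencing. If yields stay low, pool two swabs from a larger area.

Ask volunteers not to wash or moisturise their forearms for 12 to 24 hours beforehand, and freeze a spare swab from each.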